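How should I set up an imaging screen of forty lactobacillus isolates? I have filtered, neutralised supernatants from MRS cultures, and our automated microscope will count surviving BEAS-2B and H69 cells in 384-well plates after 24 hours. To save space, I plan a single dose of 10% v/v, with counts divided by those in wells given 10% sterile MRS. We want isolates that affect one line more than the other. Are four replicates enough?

Fix the dose first. MRS alone can halve the BEAS-2B MTT signal near 3%, about a tenth of what H69 requires. At 10%, you risk dividing by counts from devastated control wells, which no replication repairs.

Imaging thresholds may differ, so run sterile, pH-matched MRS on both lines, halving from 4% to 0.0625%. Find the highest concentration at which both retain about 90% of their untreated counts, even if it is well below 1%. Screen at or below that dose, and only then divide by your matched broth wells.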